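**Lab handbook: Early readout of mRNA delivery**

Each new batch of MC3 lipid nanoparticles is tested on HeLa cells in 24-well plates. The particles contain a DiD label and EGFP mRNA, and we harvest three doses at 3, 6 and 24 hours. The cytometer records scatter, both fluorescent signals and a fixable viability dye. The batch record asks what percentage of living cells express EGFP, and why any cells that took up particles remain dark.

1. Remove debris and doublets, then compare treated and untreated scatter. Gate any low-forward-scatter population separately, because particles can quickly damage cells, leaving uptake almost normal and expression minimal.
2. Incubate an unfixed aliquot with 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes, in the dark at room temperature. Dilute with that buffer and acquire unwashed. These stains catch essentially all of this population, whereas eFluor 450 can miss roughly half.
3. Count only main-population, stain-negative cells as living. The dye gap is established only for HeLa with eFluor 450 at 1:2,500, so our dye may suffice if it matches these stains on particle-treated cells. Heat-killed controls cannot show that.
4. **Back-gate DiD-positive, EGFP-negative events onto scatter before explaining them.** Record low-scatter, stain-positive cells as damaged. Reserve delay or poor escape for healthy cells, since damage mimics both.
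5. Enter each population's frequency, absolute count, uptake and expression at every dose and harvest. Otherwise gating hides toxicity, and cell loss can look like catching up.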